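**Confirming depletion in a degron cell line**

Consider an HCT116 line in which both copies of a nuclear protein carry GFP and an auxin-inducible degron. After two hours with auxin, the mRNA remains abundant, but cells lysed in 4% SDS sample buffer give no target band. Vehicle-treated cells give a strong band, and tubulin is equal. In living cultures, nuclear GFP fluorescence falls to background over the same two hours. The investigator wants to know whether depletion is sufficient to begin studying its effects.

The ordinary interpretation, that auxin has depleted the protein, is sound. A missing band alongside abundant mRNA can be misleading when the only evidence comes from a lysate, because SDS does not always recover a target fully. In that setting, matched pellets should be lysed with and without 300 mM NaCl before the loss is attributed to synthesis or degradation.

In this example, the signal also disappears from living cells. That measurement involves no extraction, so poor solubilization cannot explain the loss. Persistent mRNA is expected, since a degron acts on the protein.

The investigator should therefore continue with the existing buffer. A dilution series of vehicle-treated lysate, run beside the treated sample, establishes the smallest fraction of the starting signal that the blot can detect. Depletion is then reported against that limit, because neither a blank lane nor background fluorescence proves that every molecule is gone. Functional experiments can begin at the two-hour point, with vehicle-treated tagged cells and auxin-treated untagged cells as the usual controls.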